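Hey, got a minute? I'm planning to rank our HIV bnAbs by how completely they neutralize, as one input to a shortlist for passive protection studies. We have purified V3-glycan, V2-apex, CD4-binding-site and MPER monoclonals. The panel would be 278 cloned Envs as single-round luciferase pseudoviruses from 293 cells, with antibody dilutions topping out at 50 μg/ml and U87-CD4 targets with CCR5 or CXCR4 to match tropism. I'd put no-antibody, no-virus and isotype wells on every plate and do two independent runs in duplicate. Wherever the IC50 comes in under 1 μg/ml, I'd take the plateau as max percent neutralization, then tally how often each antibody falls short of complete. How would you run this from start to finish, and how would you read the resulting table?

Let's follow the virus from producer cell to plate. We titer each stock, choose an input in the linear luciferase range, incubate it with serial antibody dilutions for about an hour, add the matched U87 cells and read two to three days later. We subtract no-virus background, normalize to no-antibody wells and fit curves with the top and slope free.

What else do our materials do? The 293 cells also set Env's glycans, so one clone yields a mixture of virions, some of which glycan-sensitive antibodies may miss. To overturn our ranking, that resistance would have to largely vanish in primary cells, or shift between antibodies. But T cells also glycosylate Env heterogeneously, and much of the processing is constrained by Env's own structure. We'd expect individual plateaus to move while the broad pattern survives.

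The plastic can adsorb dilute antibody, but serum limits this, and it would hardly touch the high concentrations that define a plateau. Medium, incubation and lysis are shared with the reference wells. The dilution ceiling matters more. With an IC50 of 1 μg/ml, a fully neutralizing antibody reaches about 98% at 50 μg/ml if its slope is 1, but only 94% if it is 0.7. Our cutoff therefore protects most curves, and we flag any still climbing as having no established plateau.

So we run it as planned. For each antibody, we tabulate qualifying viruses, median plateau, and the proportions levelling off below 95% and 90%, checking close rankings on shared viruses because breadth differs. We should expect shortfalls more often among V2-apex and probably MPER antibodies, and less often among the best CD4-binding-site and V3-glycan ones. A reproducible plateau at 85% means that about 15% of that stock's infectivity resists the antibody. We favor antibodies that rarely leave such a fraction, weigh that alongside breadth and potency, and confirm finalists against the intended challenge stock.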